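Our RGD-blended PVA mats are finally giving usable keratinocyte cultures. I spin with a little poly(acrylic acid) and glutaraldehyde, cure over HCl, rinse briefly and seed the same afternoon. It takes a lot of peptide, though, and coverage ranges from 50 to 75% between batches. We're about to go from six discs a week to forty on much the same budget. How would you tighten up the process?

I'd replace the brief rinse with 12 hours in 1 M NaOH at room temperature, before any water or medium touches the cured mats. Curing stabilizes the fibers without securing the RGD, so it leaches over the first day and can compete for the cells' integrins. That probably explains your peptide use and, along with residual glutaraldehyde and acid, the variable coverage. Alkali keeps the peptide in, though the mechanism and retention over weeks are uncertain.

Spin one sheet for the week, keeping solution volume, humidity and curing time consistent. Cure promptly, store dry under vacuum and punch your discs. After the NaOH (wear gloves and goggles), wash with medium until the pH matches fresh medium. Quench leftover aldehydes with 0.1 M glycine for an hour, rinse, disinfect under UV and equilibrate in medium for six hours.

Before switching, compare NaOH-treated mats spun with 0, 25, 100 and 250 µg/mL against your current process. Use three discs each and one cell suspension, and measure attachment at four hours, after shaking at 50 rpm for 10 minutes, and coverage on day three. Pick the lowest concentration on the plateau and confirm it on two more sheets. Keep passage range and medium calcium steady, and include a collagen-coated well to distinguish poor cells from poor mats.

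If peptide still costs too much, spin a thin RGD-blended layer over a plain base, with the same NaOH treatment, or couple RGD to washed, peptide-free discs. For coupling, activate them for 15 to 20 minutes in fresh 50 mM EDC and 25 mM NHS in MES at pH 5.5 to 6. Rinse quickly and add peptide with a free amine in PBS for two hours at room temperature. Laying each disc on a 50 µL drop on Parafilm in a humid box saves a lot: at 100 µg/mL, forty discs use just 0.2 mg. Quench with glycine, disinfect in 70% ethanol for 30 minutes, wash overnight in sterile PBS and equilibrate in medium before seeding.

If coupling is weak, check with toluidine blue against plain PVA that the poly(acrylic acid), which provides the carboxyl groups, survives washing. Heating the peptide-free sheet at 130 °C for 30 to 60 minutes before acid curing helps lock it in.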